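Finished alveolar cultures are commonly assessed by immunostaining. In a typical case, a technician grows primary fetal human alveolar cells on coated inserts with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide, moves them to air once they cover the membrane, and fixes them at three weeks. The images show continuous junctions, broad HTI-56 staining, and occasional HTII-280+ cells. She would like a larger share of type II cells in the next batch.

The most useful change is a later airlift. Covering the membrane completes only the type I-like layer. Type II cells are added afterward, more readily beneath medium than in air, so her schedule cut short their best period of growth.

1. Grow the next batch submerged for two weeks, changing the same medium every second or third day.
2. Withdraw the apical liquid, then allow 7–14 days for junctions and surfactant production to mature.
3. Stain extra submerged inserts at 3, 7, 14, and 21 days. Express HTII-280+ cells as a percentage of all nuclei and as a number per area. Adjust subsequent lifts to the point where accumulation flattens, often around 10%.
4. Harvest early-lifted and never-lifted controls on the same day as the main batch, comparing counts, junctions, and phosphatidylcholine.

The controls matter because the evidence is sparse and the size of the gain must be determined locally. She should keep HTII-280 as her counting marker, since SP-B and pro-SP-C label most immature cells and would inflate the result.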